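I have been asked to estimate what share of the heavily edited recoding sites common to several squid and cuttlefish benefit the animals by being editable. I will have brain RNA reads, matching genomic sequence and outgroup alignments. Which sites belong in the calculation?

Ordinarily I would discard edits restoring ancestral residues as repairs, but that mistakes once-tolerated G for preferred G. Is editability itself useful? Probably, at some of these sites.

Labs get opposite answers when comparing substitution to G at recoding and synonymous edited sites. I'll check mine, changing first the species, then the criterion for ancestral editing. Next, keeping every ancestry class, I'll find the fewest sites that must favour G if editability adds nothing, and test their predicted substitutions using near and far background rates. I'll estimate a share only if a shortfall survives everything.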